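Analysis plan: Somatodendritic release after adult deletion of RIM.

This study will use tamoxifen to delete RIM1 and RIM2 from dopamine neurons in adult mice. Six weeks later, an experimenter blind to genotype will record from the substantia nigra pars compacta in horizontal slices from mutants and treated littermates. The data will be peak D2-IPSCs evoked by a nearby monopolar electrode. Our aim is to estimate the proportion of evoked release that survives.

The primary outcome will be the amplitude that resists the α2 agonist UK14,304. Local shocks activate norepinephrine axons, which retain RIM and also produce D2 current. Although a small part of a normal response, this can approach half of a mutant response and bias the untreated ratio upward. Normalizing to an agonist response would not help, because the receptors are shared. The size of this input is not well established across preparations, so we will determine it in every cell.

Acquisition will be identical for both genotypes. Each slice will provide one cell, under AMPA, NMDA, GABA-A and GABA-B blockade. Starting at least five minutes after break-in, we will deliver one train per minute (five pulses, 40 Hz, 250 µA). Three stable peaks will be averaged at each stage:

1. Baseline will define B.
2. About eight minutes of 1 µM UK14,304 will define U.
3. About eight minutes of 1 µM idazoxan will test for a return toward B, which rundown would not produce.

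The estimate will be 100 × mean U(mutant) / mean U(control), averaged first within and then across mice. Confidence intervals will come from bootstrapping animals. The corresponding B ratio will be reported as uncorrected.

For validation, we will tabulate each cell's B − U and (B − U)/B. Matching absolute reductions, with proportionally greater reductions in mutants, will support a spared input. Matching proportions will raise concern about rundown or direct effects on dopamine neurons. Additional recordings will compare capacitance-normalized responses to 1 and 10 µM dopamine and test whether tetrodotoxin and sulpiride each eliminate the remaining IPSC.

Conclusions will concern drug-resistant transmission, which may relate nonlinearly to release. The drug may leave some axonal input and cannot reveal whether those axons release norepinephrine or dopamine. Because RIM may persist, we will not claim RIM-independent release.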